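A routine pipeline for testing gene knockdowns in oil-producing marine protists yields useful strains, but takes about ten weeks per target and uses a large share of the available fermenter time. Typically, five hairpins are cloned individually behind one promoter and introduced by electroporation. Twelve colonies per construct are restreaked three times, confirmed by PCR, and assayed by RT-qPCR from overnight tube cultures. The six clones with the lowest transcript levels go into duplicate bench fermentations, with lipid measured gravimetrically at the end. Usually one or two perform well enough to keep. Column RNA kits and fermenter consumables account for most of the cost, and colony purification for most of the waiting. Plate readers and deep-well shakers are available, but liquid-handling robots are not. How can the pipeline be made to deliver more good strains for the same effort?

Screen for lipid in deep-well plates before purifying colonies or measuring RNA. You currently select on transcript levels in overnight cultures, which are a weak predictor of oil production under nitrogen limitation.

1. Cut to three hairpins per target and pick about 30 colonies each, since integration site can matter as much as design.
2. Patch once on selective agar, then use a multichannel pipette to inoculate duplicate deep-well plates with 0.5 to 0.8 mL of nitrogen-limited medium. Scatter control wells across each plate and grow for three to four days.
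3. Read Nile red or BODIPY fluorescence and optical density. Rank on lipid per culture volume to avoid rewarding sick clones.
4. Restreak only the best twelve, confirm by PCR, freeze stocks and retest, because mixed colonies can change after purification.
5. Run RT-qPCR on the best six during lipid accumulation, cutting RNA preparations by 90%. In Schizochytrium, sample near harvest age, since knockdown can weaken over a culture.
6. Ferment the best three in duplicate alongside a control, favouring effects seen with two independent hairpins.

First, check that the plate assay ranks your archived good and poor strains as the fermenters did. If it doesn't, try 24-well plates or baffled flasks for better aeration, or a sulfo-phospho-vanillin assay if staining is uneven. Spend the savings on overlapping targets, dropping any that show no benefit in plates.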